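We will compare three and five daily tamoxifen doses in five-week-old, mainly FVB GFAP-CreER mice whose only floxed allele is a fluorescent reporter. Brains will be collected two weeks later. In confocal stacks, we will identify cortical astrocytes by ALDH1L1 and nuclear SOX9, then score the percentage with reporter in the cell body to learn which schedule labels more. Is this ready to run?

Comments. A single promoter chooses the labeled cells, and such selectors often reach beyond their advertised population. Primers sold on their specificity for one diatom genus, for example, also amplify another in Arctic water and inflate species counts. Similarly, one GFAP-CreER line reaches rare skin endothelial cells, which yield angiosarcomas when Ptpn12 is lost with Pten and Trp53. That is why mapping for new tumor crosses needs a CD31 vessel search.

To mislead, however, the extra cells must enter the count or affect the animal. Here only independently identified astrocytes are scored, and no tumor suppressor is deleted. Endothelium may well be labeled without moving either percentage. Proceed as drafted.

1. Induce both groups and collect at two weeks.
2. Image matched cortical regions.
3. Compare labeled astrocyte percentages, treating each mouse as a replicate.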